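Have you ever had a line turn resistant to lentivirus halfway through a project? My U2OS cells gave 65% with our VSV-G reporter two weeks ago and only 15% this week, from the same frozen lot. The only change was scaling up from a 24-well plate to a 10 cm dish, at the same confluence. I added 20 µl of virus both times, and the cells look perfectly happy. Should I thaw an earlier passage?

There's no need to thaw new cells, because the drop is almost certainly down to dose. A 24-well plate has about 1.9 cm² per well and a 10 cm dish about 57 cm², so at the same confluence your 20 µl was shared among roughly 30 times as many cells, in about 20 times as much medium.

If anything, 15% is better than simple scaling predicts, which may mean that the small well was already nearing its plateau. It certainly doesn't suggest resistance.

For the next dish, I'd do the following:

1. Scale the virus by area, which means about 600 µl to reproduce the original dose per cell.
2. Transduce in 6 to 8 ml of medium, with the cells at the same confluence as before. A smaller volume keeps the virus concentrated, and you can top up or replace it the next morning.
3. Keep any polybrene at the same final concentration, usually 4 to 8 µg/ml. Mix it with the virus and medium before adding them, so that the dish is covered evenly.
4. Use a fresh aliquot and read at the same time point as before, ideally around 72 hours.

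You may well need less than 600 µl. If stock is tight, first try 2.5, 5, 10 and 20 µl in 24-well format, then multiply the lowest dose that gives enough positives by 30. The 20 µl well doubles as a check on your cells and should come back near 65%. If it doesn't, suspect the aliquot, especially if it was refrozen, before blaming the passage.

You can also transduce a small well and expand it, or rescue the current dish by sorting or drug selection if the vector allows. At 15%, most positive cells carry a single integration, which is often just what you want for a stable reporter line.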